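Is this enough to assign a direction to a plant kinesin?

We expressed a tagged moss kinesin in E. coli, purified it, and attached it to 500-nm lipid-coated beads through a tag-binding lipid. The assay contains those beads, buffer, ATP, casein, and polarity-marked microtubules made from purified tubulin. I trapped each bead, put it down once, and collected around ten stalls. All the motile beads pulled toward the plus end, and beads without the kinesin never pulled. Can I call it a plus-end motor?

Yes, you can. A run of one-way stalls becomes misleading when beads have collected an unknown mixture of motors, for example from cytosol, and you want to know everything an individual bead carries. A single placement samples only the side facing the microtubule. In that situation you would release the bead in solution, let it tumble, and test it again to expose motors on its other sides.

Your beads received one purified motor, made in a host that has neither kinesin nor dynein. Whichever side faces down, the same protein does the pulling, so there is no second motor for a change of orientation to uncover. Your motor-free control also ties the movement to the protein you added.

Go ahead with the standard analysis. Report how many beads you tested, how many moved, and their direction, noting how many microtubules and protein preparations you used. As in any directionality assay, make sure the polarity marks are reliable, for instance with a known motor in a separate chamber. One placement per bead is sufficient for your claim.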